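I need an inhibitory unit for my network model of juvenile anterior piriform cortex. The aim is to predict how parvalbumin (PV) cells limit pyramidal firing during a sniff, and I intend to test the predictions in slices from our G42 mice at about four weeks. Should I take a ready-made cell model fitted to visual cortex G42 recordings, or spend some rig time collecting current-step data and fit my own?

I'll fit my own. At this age, piriform G42 cells aren't fast-spiking. The visual cortex unit would have about a seventh of their input resistance and three times their maximum rate, and it would miss their strong adaptation. I'd be simulating one kind of cell and testing another.

First I'll get resistance, spike width and maximum rate from about five green piriform cells, plus five neocortical ones in those same slices. If both sets disagree with the literature, I need to look at my technique, the age or our line. If just piriform disagrees, as I expect, I'll fit to those traces and stain for PV.

That gives me a G42 unit, but my prediction concerns PV cells generally. PV-Cre cells in piriform layers 2/3 do fire fast, and G42 probably picks out a small, separate population. So the main inhibitory unit needs local PV-Cre recordings, confirmed by staining. I'll request those mice for both fitting and testing, and keep any G42 fit as its own cell type.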